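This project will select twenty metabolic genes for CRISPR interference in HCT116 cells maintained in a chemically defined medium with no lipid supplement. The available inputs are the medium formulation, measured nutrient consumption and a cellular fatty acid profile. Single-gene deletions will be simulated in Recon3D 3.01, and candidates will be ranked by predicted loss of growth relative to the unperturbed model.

**Baseline.** The ranking requires a model that grows on the actual medium. As distributed, it draws its generic acyl groups from a triglyceride sink, which can make fatty acid synthesis genes look dispensable. Removing that supply abolishes growth and leaves deletion ratios undefined, because Rtotal, Rtotal2 and Rtotal3 cannot be synthesised.

**Network changes.** We will disable sinks and demands, limit imports to oxygen and the formulation, and preserve secretion defaults. A reversible cytosolic reaction will pool stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into one Rtotal-CoA, using measured mole fractions normalised to sum to one. Two further reversible reactions will link Rtotal-CoA to Rtotal2-CoA and Rtotal3-CoA.

**Acceptance checks.** Temporary demands must show that every donor can be made, which excludes the linoleate isomer. Phospholipid synthesis and growth must be feasible, and ATP or carbon production must be impossible with imports closed.

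**Ranking.** Deletions will be run only after these checks pass. Lipid pathway hits will remain provisional until tested in cells, because the fixed pool makes every donor obligatory and its fluxes are unvalidated.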